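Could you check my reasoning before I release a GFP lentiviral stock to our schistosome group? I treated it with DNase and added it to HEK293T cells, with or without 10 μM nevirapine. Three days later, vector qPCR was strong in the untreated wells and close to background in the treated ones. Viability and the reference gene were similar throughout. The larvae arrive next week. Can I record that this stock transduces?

Yes, record that it transduces HEK293T cells. Nevirapine becomes a misleading control in intact schistosomula, where the provirus signal can stay undiminished despite integration. Your measurement came from mammalian cells, so the usual interpretation holds. Carried-over plasmid would not respond to a reverse transcriptase inhibitor, and similar viability argues against toxicity.

Normalize vector copies to the reference gene, report the treated value as a fraction of the untreated value, and release the stock. The drug-sensitive signal is good evidence that your vector entered these cells and was reverse transcribed.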